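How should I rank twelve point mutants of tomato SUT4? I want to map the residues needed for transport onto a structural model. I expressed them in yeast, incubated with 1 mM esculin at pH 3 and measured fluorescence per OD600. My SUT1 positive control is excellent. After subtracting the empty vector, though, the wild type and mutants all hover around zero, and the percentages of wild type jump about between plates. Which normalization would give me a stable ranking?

Rerun the wild type at 8 mM esculin and pH 5, and hold off ranking until it shows uptake that sucrose inhibits. At present you are dividing noise by noise.

The 1 mM recipe suits high-affinity proteins like your control. A healthy low-affinity SUT4 can look exactly like empty vector there, leaving a damaging mutation no signal to remove. The fraction of maximum rate is S/(Km + S), with S the substrate concentration. Supposing Km were 8 mM, moving from 1 to 8 mM would take you from 11% to 50%.

1. Make 1, 2, 4 and 8 mM esculin in 25 mM phosphate at pH 5, watching for crystals. Your pH 3 may be costing you signal too. Keep calcium low, as 50 mM calcium chloride is strongly inhibitory.
2. Give wild-type and vector pellets 200 µL of each solution, and shake at 30 °C for an hour.
3. Centrifuge for five minutes at 1,300 × g, wash twice with 200 µL of buffer, and measure emission at 454 nm with excitation at 367 nm. Divide by OD600.
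4. Pick a concentration where wild type consistently exceeds the vector given that same dose. You can then tune pH.
5. Add 20 mM sucrose during uptake, with glucose and sorbitol in separate wells. Look for a clearly larger drop with sucrose. Losing roughly half is reasonable with so little excess competitor.
6. Now run the mutants, calculating (mutant − vector)/(wild type − vector) from matched wells. Remember that a low value can also reflect poor expression or targeting.

Labs have had mixed results with this, and 8 mM is just a lightly replicated working value for potato SUT4, so let your own series decide. If wild type never separates, it may not accept esculin or reach the plasma membrane. Try radiolabelled sucrose before giving up on it.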